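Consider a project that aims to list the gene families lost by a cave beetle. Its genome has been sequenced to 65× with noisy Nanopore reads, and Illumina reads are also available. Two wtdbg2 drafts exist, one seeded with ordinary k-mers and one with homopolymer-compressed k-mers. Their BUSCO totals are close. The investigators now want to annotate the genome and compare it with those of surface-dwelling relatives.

The customary choice is to annotate the higher-scoring draft, but its assembly gaps could then be read as gene losses. The two seed types probably detect different read overlaps, so each draft can hold genes and joins that the other lacks. A merge can surpass both.

Run BUSCO identically on the drafts and compare gene identifiers. The number complete only in the weaker draft, divided by the number searched, is a rough ceiling on the completeness gain. Align the drafts to find contigs that bridge breaks.

If the weaker draft contributes genes or joins, run quickmerge with the more complete draft as query, `-ml 10000`, and `-l` near the other draft's N50. Compare all three at the same polishing stage. Accept the merge if completeness and contiguity rise, duplication barely changes and total size stays plausible. This check matters because evidence for the method is limited.

Polish and purge haplotigs before annotating. Finally, search both original drafts and the reads for any gene you intend to report as lost.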